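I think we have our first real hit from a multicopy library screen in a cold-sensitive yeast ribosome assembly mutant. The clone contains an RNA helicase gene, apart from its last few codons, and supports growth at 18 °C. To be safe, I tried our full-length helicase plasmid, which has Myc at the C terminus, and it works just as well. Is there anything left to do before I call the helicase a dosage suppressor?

Hold that claim until the intact helicase rescues without a tag. Clone it from wild-type DNA into the library backbone, retaining its promoter, stop codon and 3′ UTR. Compare it with both existing plasmids and empty vector on shared plates at 18 °C.

Your library copy lacks its stop, so sequence the junctions and translate into the backbone to identify its actual ending. Myc changes that same end, and both proteins could be working for that reason. Comparable untagged rescue supports dosage suppression. Otherwise, report only the specific alleles that work.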